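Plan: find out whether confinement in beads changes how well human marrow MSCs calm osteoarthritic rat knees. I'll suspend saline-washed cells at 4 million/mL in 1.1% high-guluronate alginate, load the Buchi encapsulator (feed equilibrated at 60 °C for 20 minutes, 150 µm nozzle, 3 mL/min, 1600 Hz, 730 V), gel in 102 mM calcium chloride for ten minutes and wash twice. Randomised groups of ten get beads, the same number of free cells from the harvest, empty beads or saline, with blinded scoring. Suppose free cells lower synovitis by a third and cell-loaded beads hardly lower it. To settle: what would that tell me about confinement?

The cells in both arms begin in the same harvest, but only those destined for beads pass through the heated feed. As described, they are already suspended in alginate when it spends 20 minutes at 60 °C. Mammalian cells are killed within minutes at that temperature through protein denaturation and membrane damage, and dilute alginate offers no meaningful protection. Even allowing for warm-up, essentially none should survive. Dead cells would still be trapped in normal-looking beads, so the nominal dose would appear matched.

Next come the nozzle, vibration and voltage. These could stress living cells, but exposure is brief, the voltage mainly charges the droplet surface, and such settings are ordinarily compatible with good viability. Ten minutes in calcium chloride is also usually tolerated. Neither step is likely to abolish activity, and any damage would be minor beside the heating.

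The joint would therefore receive alginate containing dead cells and debris, with no sustained secretion of anti-inflammatory factors. Empty beads control for the material, but cannot reveal that the cells died before injection.

The result would say essentially nothing about confinement. It would show that free cells help and that beads of heat-killed cells hardly do. Any warming of the alginate should happen before cells are added, with mixing and extrusion at room temperature to 37 °C. Before dosing, confirm viability and stimulated secretion, such as PGE2, and match groups by viable cell number. Cells released from beads with citrate would provide a useful control for the remaining processing effects.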